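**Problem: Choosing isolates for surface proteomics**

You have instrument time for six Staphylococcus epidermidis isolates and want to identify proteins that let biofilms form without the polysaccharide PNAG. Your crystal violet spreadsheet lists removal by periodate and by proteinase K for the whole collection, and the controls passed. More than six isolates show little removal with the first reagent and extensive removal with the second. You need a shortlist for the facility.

**Likely difficulty:** Ranking on those columns could fill your slots with biofilms that need PNAG. Such biofilms can withstand periodate despite a successful positive control, and can also fall apart in protease because they need protein as well.

**Remedy:** Rescreen before submitting samples.

1. Expose washed biofilms to the PNAG-cleaving enzyme dispersin B at 20 µg/ml and 30°C for 30 minutes. Repeat both original treatments alongside, each with its own buffer control.
2. Express removal as 100 × (1 − treated/control) after blank subtraction. Compare it with replicate scatter and with established PNAG-dependent and PNAG-independent strains.
3. Probe extracts with anti-PNAG antibody, since carrying ica does not establish production.
4. Shortlist isolates that are protease-sensitive, dispersin B-resistant and blot-negative. Set aside those detached by both enzymes as mixed.

**Local check:** No general error rate is known, and some laboratories see no periodate resistance. Count your blot-positive isolates that detach with dispersin B but not periodate.

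**If you cannot rescreen:** Label the candidates "protein contributes; PNAG undetermined, possibly mixed".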